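Equal amounts of integrated viral DNA in treated and untreated primary T cells after a week can suggest that a drug failed to block integration. That reading may be wrong. Untreated cultures lose copies, probably because cells expressing them proliferate less, while copies silenced by the drug persist.

A cloned bacterial phage-defence system can also seem ineffective because the recovered plasmids have picked up disabling mutations. Possibly, cells with working copies fare badly in the chosen cloning strain.

In either case, unequal growth may reshape a sample before it is assayed.

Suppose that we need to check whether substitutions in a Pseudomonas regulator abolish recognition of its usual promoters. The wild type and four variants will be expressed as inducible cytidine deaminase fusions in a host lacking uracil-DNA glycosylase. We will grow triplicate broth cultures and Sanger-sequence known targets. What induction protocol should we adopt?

This assay also counts inherited changes after their carriers have multiplied. A working fusion can penalise its cell, as active viral genes or defence genes may. Its signal could therefore fade towards that of a nonbinder, hiding a real difference or making a functional variant appear dead.

Editing can peak after roughly 24 hours and then decline even under sustained induction, probably because edited cells lose the competition. Some replication is needed to fix edits, so the best duration must be measured.

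1. Induce at an OD600 of about 1.0.
2. Dilute fivefold into fresh inducer every 12 hours.
3. Collect pellets at 12, 24, 36 and 48 hours.
4. Score the most edited base at several strong and weak targets.
5. Compare each variant's peak with the wild type's, and never call a variant inactive from a late sample alone.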